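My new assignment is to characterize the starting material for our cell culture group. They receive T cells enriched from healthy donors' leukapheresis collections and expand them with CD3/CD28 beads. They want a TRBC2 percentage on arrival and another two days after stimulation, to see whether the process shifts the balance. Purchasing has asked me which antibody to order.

I cannot treat these clones as equivalent. SAM.2 can lose a substantial share of positives under indirect staining, sometimes around a third. Expressing the count relative to single positives would only shrink that error. JX1.1 and KFNM are reasonable candidates, but laboratories disagree about performance, so I need to see the separation myself.

I will pair the candidate with directly labeled JOVI.1 on resting cells from several donors and select viable CD3+TCRγδ− singlets. It passes if there are two clear populations, double negatives stay around 3% or below, and the TRBC2+ share lands within a few points of the TRBC1-negative share. My reported number will then be TRBC2+ events as a percentage of all αβ events.

Could I just subtract TRBC1 from 100%? On arrival I could, as a labeled inference, if no TRBC2 stain passes and TRBC1 shows two clean peaks. After stimulation, cells that had lost surface receptor would be miscounted as TRBC2+. Future patient collections would also need both antibodies, given receptor-negative tumors and false dim subsets even without malignancy.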